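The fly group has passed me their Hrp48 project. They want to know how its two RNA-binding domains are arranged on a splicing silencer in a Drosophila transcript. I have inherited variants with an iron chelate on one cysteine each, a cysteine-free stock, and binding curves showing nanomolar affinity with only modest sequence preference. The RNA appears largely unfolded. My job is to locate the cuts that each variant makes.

Modest preference and unfolded RNA make me wary of a two-component reaction, where Hrp48 could cut from dozens of marginal sites. In a nucleus, other proteins would be sitting on those. Restoring a little of that competition is probably why dilute extract can improve contrast even while it scavenges radicals.

I will start with splicing-competent nuclear extract from fly cells at 9%, along with ATP at 1 mM and creatine phosphate at 20 mM. The RNA stays at 0.1 µM, and I want about a tenfold conjugate excess, so I will test 0.9 and 1.2 µM. Binding takes 30–45 minutes at 30°C, though fly extract may prefer cooler conditions. Chilled samples then receive fresh ascorbic acid to 5 mM and peroxide to 0.025% for 10 minutes on ice before quenching and primer extension.

I am extrapolating from very little evidence, so I need lanes both with and without extract, each with mock-conjugated cysteine-free protein as its denominator. After normalizing to steady background bands, I will look for repeatable increases of twofold or more. Those cuts should vanish when I mutate the silencer.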